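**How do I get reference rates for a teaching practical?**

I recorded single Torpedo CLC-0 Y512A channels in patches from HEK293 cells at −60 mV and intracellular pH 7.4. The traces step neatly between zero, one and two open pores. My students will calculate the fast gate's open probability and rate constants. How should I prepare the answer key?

**Best answer:** Remove slow-gate closures first. Although Y512A suppresses inactivation, expect it to shut roughly once a second here. Some closures last under 200 ms and blend into the tail of the 10 ms fast closures, so trimming visible gaps still leaves open probability and opening rate too low.

Idealize at about 100 Hz, plot the number of zero-current dwells exceeding each duration on semilogarithmic axes, and fit the initial straight portion for τ₀. Delete every zero-current event longer than 5τ₀, about 50 ms, with its entry and exit transitions.

Using the remaining level times T and transition counts N, calculate:

- Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂)
- Opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁)
- Closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁)

The cutoff is a convention, so have students try 4τ₀ to 10τ₀. If N₁₂/T₁ clearly exceeds α, contamination remains. For future classes, C212S should be much cleaner. Evidence for that comparison is limited, so inspect both mutants at 5 Hz.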